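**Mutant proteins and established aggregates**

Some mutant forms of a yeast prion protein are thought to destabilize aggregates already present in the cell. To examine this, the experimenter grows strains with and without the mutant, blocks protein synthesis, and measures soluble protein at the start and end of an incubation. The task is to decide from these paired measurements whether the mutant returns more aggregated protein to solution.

The proper reference is the wild-type change. In weak prion variants, aggregates go on consuming monomer without replacement, and the soluble pool shrinks. A mutant that holds the pool level may therefore be releasing substantial protein, although a search for an increase would reject it.

For each replicate, calculate R = soluble after / soluble before. Infer enhanced resolubilization when two differences are statistically supported: mutant R exceeds wild-type R, and inhibiting Hsp104 with 3 mM guanidine hydrochloride lowers mutant R. The restored decline shows that the soluble protein can still be captured.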